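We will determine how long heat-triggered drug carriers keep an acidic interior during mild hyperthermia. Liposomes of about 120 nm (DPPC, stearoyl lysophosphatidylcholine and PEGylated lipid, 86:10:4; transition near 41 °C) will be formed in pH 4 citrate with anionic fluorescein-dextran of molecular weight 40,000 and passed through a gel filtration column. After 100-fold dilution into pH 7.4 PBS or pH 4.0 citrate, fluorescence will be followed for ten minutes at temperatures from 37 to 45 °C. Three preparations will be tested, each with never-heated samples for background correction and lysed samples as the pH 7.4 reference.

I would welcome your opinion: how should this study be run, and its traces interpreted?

Your probe will brighten as its surroundings become less acidic, so the first question is whether it stays inside. Escaped dextran would also brighten in PBS, and the pH 4 control would not reveal that. However, a large anionic dextran should cross far more slowly than protons and buffer ions, and any pore wide enough for it would already have collapsed the gradient. Leakage is therefore unlikely to change your timing. An external anti-fluorescein quenching antibody can check its location.

Fluorescein also responds nonlinearly, with a pKa near 6.4. It changes little between pH 4 and 5, and internal citrate delays the rise, so a lag need not mean a sealed membrane. Half-maximal fluorescence corresponds to roughly pH 6.4. Calibration handles this, provided it is temperature-matched, since fluorescein's brightness varies with temperature.

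The design should work. Use a resin that separates liposomes from this dextran, such as Sepharose CL-4B, and match osmolarities where possible. Inject into stirred, preheated buffer with minimal dead time. Calibrate with lysed samples across pH 4 to 7.4 at the run temperatures, then report the time to cross a defined pH, such as 6. Expect a slow rise at 37 °C, a rise within seconds to tens of seconds near 41 to 42 °C, and nearly flat traces in pH 4 citrate. Read the rise as loss of interior acidity, which is distinct from drug release, and report an upper limit wherever it finishes before your first reading.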